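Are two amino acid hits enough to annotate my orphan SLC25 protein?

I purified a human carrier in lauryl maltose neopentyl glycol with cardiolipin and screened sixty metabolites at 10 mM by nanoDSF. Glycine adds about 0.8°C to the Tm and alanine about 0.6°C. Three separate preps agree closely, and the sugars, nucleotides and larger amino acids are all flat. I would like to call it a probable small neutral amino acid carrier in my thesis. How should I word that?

For now, write: "The shifts are compatible with nonspecific stabilization, and no convincing substrate candidate emerged."

Even at 10 mM, these two compounds can add half a degree to a degree to carriers that transport something else entirely. Your preps show that the effect is real, but similar molecules can share a nonspecific effect, and they can top a library that lacks the true substrate.

The informative experiment changes the protein. Get the phosphate, ADP/ATP and oxoglutarate carriers into your buffer, detergent and lipid where possible. Run them alongside your orphan with each hit at 10 and 50 mM. For every protein, calculate ΔTm = Tm(with compound) − Tm(without compound), taking errors from independent preps. Compare proteins at each concentration, since a bigger shift at 50 mM can also be nonspecific.

If the other carriers respond similarly, broaden your library. If they stay within error, or yours moves far more, try liposome uptake, because some carriers really do transport these amino acids. The effect is documented for only a few carriers, so your own panel is a better guide than any cutoff.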